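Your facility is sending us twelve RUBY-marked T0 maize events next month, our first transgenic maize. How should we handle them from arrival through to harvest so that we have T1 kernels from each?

Plan to cross every event with a non-transgenic inbred, because T0 plants often shed pollen and silk too far apart to self. Start sowing that inbred now, six to eight plants weekly until two or three weeks after delivery. The transformation genotype keeps the background uniform, while another inbred makes sense if you want to backcross into it anyway. Have your containment approval and any movement permits in place before shipping.

On arrival, unpack immediately, then label and photograph each plant. Rinse off any agar, pot into small pots of free-draining mix, and keep them domed in gentle light at about 25 °C, venting gradually over a week. Plants already in soil need only a few days of shade. After about two weeks, move them into 8 to 12 litre pots. Give them 14 to 16 hours of strong light, 26 to 28 °C days and 20 to 22 °C nights, with a complete feed at 150 to 200 ppm nitrogen that includes calcium, magnesium and iron. Short plants and odd tassels are common after tissue culture, and very red ones may lag.

Cover ear shoots before silks emerge, including those on the inbred. Bag shedding tassels the afternoon before crossing, collect pollen mid-morning, and apply it immediately. Pollinate each T0 ear with inbred pollen, rebag it, and repeat the next day. Also put each event's pollen on one or two inbred ears, which saves the event if its own ear fails. Trimming silks the day before gives an even brush and better set. Clean your hands between events, and avoid drought or temperatures above 32 °C.

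Harvest about 40 to 45 days after pollination, dry at no more than 35 °C for about a week, and store each ear's kernels separately, cool and dry. Expect anything from a handful to over a hundred per T0 ear. About half should carry a single-locus insert, but kernel colour depends on the promoter and event, so check seedlings by PCR before discarding uncoloured lots.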